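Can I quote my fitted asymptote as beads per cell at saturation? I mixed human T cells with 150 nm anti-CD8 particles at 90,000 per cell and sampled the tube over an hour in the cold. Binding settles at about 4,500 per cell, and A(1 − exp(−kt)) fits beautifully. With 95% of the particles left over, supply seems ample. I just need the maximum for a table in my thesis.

Call that an apparent plateau at your dose, because capacity could be twice as high or more. Possibly only a minority of particles bind well, so the leftovers do not prove that usable ones remain.

Pellet the cells at 300 × g for 10 minutes, discard the liquid, and give them a fresh dose for 30 minutes at 4°C. Repeat until washed samples stop gaining particles, allowing about three rounds, and quote that level. Treat antigen-negative cells identically to track background. Evidence across products is thin, so if fresh particles add nothing, keep your original figure.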